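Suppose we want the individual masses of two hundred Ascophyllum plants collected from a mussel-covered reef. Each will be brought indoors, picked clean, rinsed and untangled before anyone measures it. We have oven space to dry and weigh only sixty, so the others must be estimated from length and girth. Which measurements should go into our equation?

Use length times maximum circumference squared, just as people usually do. For harvested Ascophyllum it is the better predictor, with about half the log-scale scatter you get from length times basal circumference.

When would I hesitate? I would hesitate if we were returning to attached plants in plots where mussels settle. Field experience suggests that the animals make the widest girth read too large, and that working heavily fouled shoots apart can break them. There, a reading 2–3 cm above the holdfast is worth recording despite its poorer fit.

But think about the order of our operations. These plants are cleaned and untangled before the tape touches them. Whatever lived on them at the reef, the tape now encloses only seaweed, and moving it to the base would throw away precision.

So choose sixty plants spanning the size range, measure them, dry them and weigh them. Regress log dry mass on log(length × maximum circumference²). Then apply that line to the other hundred and forty, back-transforming with a bias correction.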